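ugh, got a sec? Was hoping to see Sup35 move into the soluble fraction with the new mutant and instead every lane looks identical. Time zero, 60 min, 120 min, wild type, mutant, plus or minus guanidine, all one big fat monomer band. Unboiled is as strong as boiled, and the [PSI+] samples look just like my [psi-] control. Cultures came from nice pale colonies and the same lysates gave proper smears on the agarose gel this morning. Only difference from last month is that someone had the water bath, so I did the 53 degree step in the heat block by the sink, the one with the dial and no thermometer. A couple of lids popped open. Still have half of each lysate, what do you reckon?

I reckon the heat block ran far too hot and effectively boiled your unboiled samples. Popping lids suggest well over 53 degrees, and near boiling in SDS, Sup35 polymers dissolve into monomer, making everything look like [psi-]. This morning's smears show that the aggregates were there beforehand, so your remaining lysates should be fine.

To confirm it, put a thermometer in a tube of water in that block at the same dial setting. Then repeat from the saved lysate using the water bath or a thermocycler at 53 degrees, for your usual time. Keep the lysates cold, and aliquot them before freezing.

Test a little first, running wild type [PSI+] time zero and [psi-], each at room temperature, 53 degrees and boiled. You want a weak [PSI+] monomer band at the two lower temperatures that jumps on boiling, and a strong [psi-] band throughout. If so, run the full set.

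If only the room temperature sample behaves, use that condition for everything. If even that gives a fat monomer band, remake the sample buffer, and try less protein and a shorter exposure in case saturation is hiding the difference.

Today's gel says nothing either way about the mutant, so it is still in the running. On the rerun, compare its after/before monomer ratio with wild type's. Aggregates keep capturing monomer during the chase, so even a flat mutant band can mean extra release, if wild type falls and guanidine restores the fall in the mutant. Bin the heated samples, though, as cooling won't bring the polymers back.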